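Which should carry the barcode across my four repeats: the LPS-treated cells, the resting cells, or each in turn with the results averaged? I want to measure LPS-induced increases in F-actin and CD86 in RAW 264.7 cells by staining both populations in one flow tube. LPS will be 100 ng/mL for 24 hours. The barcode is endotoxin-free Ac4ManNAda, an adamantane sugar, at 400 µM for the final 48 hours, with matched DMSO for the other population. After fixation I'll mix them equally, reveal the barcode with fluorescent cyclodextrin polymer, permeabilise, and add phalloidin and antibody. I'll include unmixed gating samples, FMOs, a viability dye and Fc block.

For a full day before it meets LPS, a barcoded macrophage sits in 400 µM of a hydrophobic, peracetylated sugar. It takes the compound up, releases acetate internally, diverts its sialic acid pathway and begins displaying adamantane on its surface. Then it must respond to LPS with all that still going on. Its growth, adhesion and receptor signalling could each shift, and both F-actin and CD86 are sensitive to such changes. Being endotoxin-free excludes one source of activation, and matched DMSO covers the solvent, but neither covers the sugar itself.

If only the treated cells carry it, any sugar effect gets credited to LPS. If only the resting cells do, it moves the baseline. Alternating looks attractive because a fixed offset would cancel. However, if the sugar primes or blunts the LPS response, two repeats measure an altered response, and averaging retains half of that distortion. I can't say this will happen, but two repeats in each direction would be poorly placed to exclude it.

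Following the cell onward, I see it lifted, stained for viability and fixed, all still apart from the other population. Only then does it enter a shared tube and need an identity. The FMOs, Fc block and unmixed samples deal adequately with gating and nonspecific binding from there, though they cannot undo anything that happened in culture. So the cell spends two days exposed to a label that is needed only after it is dead. I could validate the sugar with a full comparison of labelled and unlabelled cells, with and without LPS, but that is considerable work to defend an avoidable exposure.

I would give neither population the sugar. Fix them identically, barcode one with an amine-reactive fluorescent ester in a channel clear of the viability dye and both readouts, then quench and wash before mixing. Permeabilise and add phalloidin and antibody in the common tube as planned. Since that dye could slightly affect staining, alternate which population receives it, two repeats each way.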